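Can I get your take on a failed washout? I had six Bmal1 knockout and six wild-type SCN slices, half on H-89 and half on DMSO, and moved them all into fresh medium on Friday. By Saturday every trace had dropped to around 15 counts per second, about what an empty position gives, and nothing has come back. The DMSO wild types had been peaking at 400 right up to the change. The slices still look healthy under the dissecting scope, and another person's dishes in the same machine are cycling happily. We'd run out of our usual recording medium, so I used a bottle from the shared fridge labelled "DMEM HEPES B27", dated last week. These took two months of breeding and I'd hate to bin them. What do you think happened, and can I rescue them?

The borrowed medium almost certainly had no luciferin in it. The label doesn't list any, and even your healthy DMSO controls fell to background while the machine kept working. A stopped clock would still glow. Don't bin the slices, because they are very likely fine.

Add D-luciferin to one DMSO wild type at your usual concentration, typically 100 µM, which is 1.2 µl of 100 mM stock in 1.2 ml. Use a trusted stock, reseal the dish and put it back. Counts should rise within an hour or so, and you can then treat the rest. Spiking disturbs the clocks less than another medium change.

If it stays dark, move it into freshly made recording medium with new luciferin. Ask the bottle's owner what is in it anyway, since a bicarbonate level meant for a CO2 incubator turns alkaline in air, and you should replace the medium on all slices if so.

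In the wild types, the washout itself has probably worked, and you have only missed watching the first days of recovery. Record for another five to seven days, exclude the first 12 hours or so from fits, and note the gap. The H-89 knockouts may glow again without cycling, as Bmal1-null slices often need a second washout after days in this drug. If so, move all groups into fresh medium with luciferin and record for another week before concluding that suppression persists.

You can still compare recovered period and amplitude with the DMSO controls. If you need the immediate recovery, repeat the treatment and washout on these same slices once they have a stable baseline.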